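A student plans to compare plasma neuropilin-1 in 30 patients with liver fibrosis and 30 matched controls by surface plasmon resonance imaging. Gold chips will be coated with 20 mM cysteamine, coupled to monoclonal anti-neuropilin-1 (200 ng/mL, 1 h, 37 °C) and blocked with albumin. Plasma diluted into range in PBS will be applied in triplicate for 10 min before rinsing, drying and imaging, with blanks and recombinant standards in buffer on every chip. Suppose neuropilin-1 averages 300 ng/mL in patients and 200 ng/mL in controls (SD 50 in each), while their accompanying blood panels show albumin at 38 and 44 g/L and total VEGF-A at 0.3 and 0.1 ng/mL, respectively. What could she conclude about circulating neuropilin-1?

If this comparison misled her despite good blanks and standards, the cause would be something in plasma that buffer lacks. One candidate is VEGF-A masking the antibody's epitope. However, 0.3 ng/mL is roughly 7 pM, against roughly 3 nM neuropilin-1, so even complete binding would hide under 1%. That would also slightly narrow the gap.

The other candidate is plasma protein remaining on the chip after rinsing. This could shift the absolute values, but to create the difference it would have to add the equivalent of 100 ng/mL more in patients. Albumin is about 14% lower in patients, so its adsorption works in the wrong direction, and the surface is already albumin-blocked. Rinsing and drying also remove its bulk refractive index contribution. Nothing given points to a patient-specific background that large, although spike recovery and an irrelevant-antibody spot would help support the absolute concentrations.

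She could reasonably conclude that circulating neuropilin-1 is higher in these fibrosis patients, by about 100 ng/mL (95% confidence interval roughly 74 to 126), or 50% as measured. That is a large difference of two standard deviations, with some overlap between individuals. It shows an association with fibrosis, without establishing the cause or the tissue source.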